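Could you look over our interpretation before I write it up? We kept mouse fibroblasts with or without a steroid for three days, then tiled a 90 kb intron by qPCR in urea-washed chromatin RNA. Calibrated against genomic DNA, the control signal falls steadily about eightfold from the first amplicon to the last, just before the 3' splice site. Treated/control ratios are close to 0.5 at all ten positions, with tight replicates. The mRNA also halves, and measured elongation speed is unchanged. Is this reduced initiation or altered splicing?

Reduced productive initiation is the right reading. A flat ratio can mislead when slowly degraded excised introns remain on chromatin and fill in the 3' end enough to cancel the nascent gradient. Your control falls eightfold, so the gradient is plainly intact, as expected for a long mammalian intron.

Go ahead with the usual analysis. Nascent signal equals the initiation rate multiplied by the sum of the time needed to finish the intron and the time spent awaiting splicing. Faster splicing would therefore lower your last amplicons proportionally much more than your first. Yours all fall equally, and you have already checked elongation.

For the write-up, calculate normalized treated/control ratios for each biological replicate. Plot their logarithms against position, and give the slope with its confidence interval. Then average across amplicons within each replicate and use the variation between replicates for your error estimate. Show the calibrated control profile alongside.

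Report that about half as many polymerases enter productive elongation per unit time, which agrees with the halved mRNA.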